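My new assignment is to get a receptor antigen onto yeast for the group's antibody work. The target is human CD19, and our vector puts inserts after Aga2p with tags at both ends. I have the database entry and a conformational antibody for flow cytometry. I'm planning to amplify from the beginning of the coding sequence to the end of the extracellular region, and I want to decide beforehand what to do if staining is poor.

Ordinarily I'd clone that whole region and blame poor staining on the fold, but I'd be missing damage from the ends. CD19's signal peptide and greasy membrane-proximal stretch make both tags much dimmer and conformational binding almost vanish. Chances are they upset folding along with display. I'll build all four combinations of keeping or dropping them, then compare tags and antibody binding across three separate inductions. Dropping both, leaving P20 to P278, works best, although the wild type's limited stability still leaves binding weak. I'll settle the boundaries first and mutagenize only the winning construct.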